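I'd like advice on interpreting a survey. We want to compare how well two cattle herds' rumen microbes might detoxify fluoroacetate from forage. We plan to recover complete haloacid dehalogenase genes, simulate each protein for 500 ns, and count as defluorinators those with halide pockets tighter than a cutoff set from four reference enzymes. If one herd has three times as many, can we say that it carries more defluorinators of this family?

Your count turns one local measurement into a functional label, using a boundary drawn through very few examples. A handful of references can fall neatly on either side of a line by chance, and the line then fails on newcomers, especially if function also depends on parts that weren't measured.

Here the line is your pocket cutoff, and the newcomers are all the rumen proteins. You would count tight-pocketed enzymes that can't release fluoride and omit roomier ones that can. A threefold difference could therefore appear between herds with equal numbers of real defluorinators.

Simulated pocket compactness doesn't reliably distinguish defluorinating haloacid dehalogenases, and counting by clade won't either. Specificity depends partly on residues beyond the active site, notably the C-terminus. Align your proteins, termini included, with assayed positives and confirmed negatives, and train a random forest on the assayed sequences. Test it with whole clusters held out, then treat probabilities above about 0.8 as provisional candidates. It has had little prospective testing, so assay a range of scores from both herds on 1 mM fluoroacetate before claiming a difference.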